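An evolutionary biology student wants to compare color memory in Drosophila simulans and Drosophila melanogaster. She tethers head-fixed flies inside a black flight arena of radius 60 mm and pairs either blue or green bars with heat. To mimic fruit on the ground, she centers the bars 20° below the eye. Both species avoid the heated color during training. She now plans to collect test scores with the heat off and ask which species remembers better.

Question 1. Would scores near zero show that these species cannot remember colors?

Answer. They would not. On black, melanogaster can show almost no memory for bars at or below eye level, despite discriminating them and avoiding heat. Her layout could therefore hide a real species difference.

Question 2. What should she change first?

Answer. She should center the bars about 20° above the eye's equator. Using height = radius × tan(elevation), bars spanning +10° to +30° run from 10.6 to 34.6 mm above the eye. She should also level every head under a scaled eyepiece. Frontal retinal elevation is roughly bar elevation minus upward pitch, so mounting differences could masquerade as species differences.

Question 3. Can she assume that this angle suits simulans?

Answer. No, it is only a starting value. For each species, she should test separate flies from −20° to +30° in 10° steps, scoring heat-off preference as (safe time − punished time)/total time. She should compare elevations with a Kruskal-Wallis test, then confirm the chosen positions in fresh flies before comparing species.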